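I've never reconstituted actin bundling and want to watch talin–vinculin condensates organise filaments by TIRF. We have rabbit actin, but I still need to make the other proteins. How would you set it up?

I'd polymerise actin in a simple flow chamber with full-length talin-2 and vinculin carrying N773A/E775A plus K944Q/R945Q/K1061Q. You need both sets because vinculin's head holds its tail through two contacts, and the familiar N773A/E775A weakens only one, leaving it too closed to form droplets with talin here. Make the vinculin first, in E. coli, using nickel affinity and gel filtration, with wild type as a control. Talin is harder because it degrades, so work fast and cold, finish with gel filtration, and try insect cells if bacterial yields are poor. A SNAP tag makes labelling easy.

Meanwhile, get actin working alone. Use PEG-passivated coverslips, double-sided tape spacers and 1 µM actin, about 10% labelled. A good starting buffer is 10 mM imidazole pH 7.0 to 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, DTT and an oxygen scavenger. Add 0.25% methylcellulose to keep filaments near the glass.

Then mix about 1 to 2 µM each of talin and vinculin in that buffer, allow up to an hour for droplets to form, add G-actin last and load immediately. Image every 5 to 10 seconds for 20 minutes. If droplets don't appear, check the salt carried in with your stocks, then raise the protein.

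Compare actin alone, actin with each protein, and the wild-type mixture, since methylcellulose can itself bundle crowded filaments. Take a confocal stack too if you can, because TIRF shows only the bottom of each droplet.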